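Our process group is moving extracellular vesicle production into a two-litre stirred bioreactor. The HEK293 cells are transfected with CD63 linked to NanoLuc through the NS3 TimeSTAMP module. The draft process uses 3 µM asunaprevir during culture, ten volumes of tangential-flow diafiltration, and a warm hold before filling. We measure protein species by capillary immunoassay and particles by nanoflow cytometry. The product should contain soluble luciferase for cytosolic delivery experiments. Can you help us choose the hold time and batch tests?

Remove both the asunaprevir and the warm hold from the process. Vesicles formed under this inhibitor contain mostly intact fusion, and purification followed by days at room or body temperature does not free the cargo. Retained drug is only a possible explanation. Even drug-free vesicles stop gaining free cargo after isolation, so extra diafiltration is not a dependable remedy.

First, run production without inhibitor and harvest roughly 48 hours after transfection. Loading should still occur because the protease apparently acts slowly enough for some fusion to reach budding vesicles. Alongside the reactor, run a flask with 3 µM drug to mark the uncleaved species and another with unanchored NanoLuc to measure passive loading. Reduced or pulsed dosing is untested and would have to beat the drug-free process.

Second, purify, fill, and freeze without delay. If a lot has too little free cargo, revise the culture conditions and repeat it.

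Third, analyze cell lysates and particle-matched vesicle samples on the capillary instrument. From peak areas, calculate cleaved fraction = free/(free + fusion). Rank processes by free peak area per particle, since a highly cleaved lot may carry little protein. Verify enclosure by showing that added protease destroys the cargo only when detergent is included.

Fourth, consider replacing the linker before locking the process. A Synechocystis DnaB mini-intein can load more fusion and more free cargo. Use C1A to prevent N-terminal cleavage, plus S155D to favor release. It gains nothing from a hold either.

Fifth, qualify delivery with an assay specific to the cytosol. Endosomal escape may require chloroquine, titrated around 50 µM with viability checks. A parallel Cre version can be scored in reporter cells at 48 hours against fusogen-bearing Cre vesicles.

Support for this plan is limited to CD63-Cre blots, with delivery established only for the intein. Test your own product once after 0 and 24 hours at 37 °C.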